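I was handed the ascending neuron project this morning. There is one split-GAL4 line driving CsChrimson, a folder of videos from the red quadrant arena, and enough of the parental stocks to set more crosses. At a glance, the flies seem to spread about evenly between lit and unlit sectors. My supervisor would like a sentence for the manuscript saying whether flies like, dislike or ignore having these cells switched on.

I am tempted to write "ignore", but that assumes these flies would otherwise split evenly. Empty split-GAL4 flies carrying the effector can be drawn to red light. If mine are, an even split means activation is pushing against that pull, and the answer is avoidance.

So I need both empty hemidrivers crossed to our CsChrimson stock. The ordinary empty GAL4 on our shelf won't do, since it can be indifferent to light that attracts the split control. The evidence for this is narrow, so I can't borrow a correction either.

I'll rerun the line alternately with the control, keeping food, retinal and light the same. Each group gets one score, (lit − dark) / total, averaged over the final five seconds of both quadrant configurations. Then I'll subtract the control mean from the line mean and put a confidence interval on that difference, counting groups as replicates.

An interval wholly below zero means relative avoidance, and one wholly above means relative approach. "Ignore" requires it to fit inside a margin I set beforehand. For now, I can only describe where the flies stood.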